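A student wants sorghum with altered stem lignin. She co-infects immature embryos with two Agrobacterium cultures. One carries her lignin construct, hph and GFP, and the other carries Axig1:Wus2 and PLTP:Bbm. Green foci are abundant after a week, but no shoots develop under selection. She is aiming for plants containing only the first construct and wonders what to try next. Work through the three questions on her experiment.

**1. Which cells must regenerate?**

Cells with only the lignin construct must do so, using WUS protein made by their neighbours.

**2. Why might good delivery give no shoots?**

Axig1 is weak. It suffices when Wus2 acts within the regenerating cell, but probably supplies too little to adjacent cells.

**3. What should she change?**

She should drive Wus2, as well as Bbm, with the strong PLTP promoter before using more embryos. Evidence for this cause is limited, so she can check by running both vectors under identical selection.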